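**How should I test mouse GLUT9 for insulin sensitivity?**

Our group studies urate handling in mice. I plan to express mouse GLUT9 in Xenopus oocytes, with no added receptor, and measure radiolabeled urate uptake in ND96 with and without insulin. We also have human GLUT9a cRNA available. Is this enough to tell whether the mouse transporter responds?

**Best answer:** Add a second buffer. In such oocytes, insulin roughly triples urate uptake by human GLUT9a when K⁺ is absent, yet does nothing detectable in ND96, with its 2 mM K⁺. The benefit of omitting K⁺ is established for the two human isoforms, so you need to find out whether it extends to mouse.

Express in ND96, then divide one batch between ND96 and a version with NaCl replacing the KCl. Treat and assay in each, with and without 1 μM insulin, at pH 7.4 and about 25°C. Subtract matching water-injected controls. Give both the insulin-minus-untreated difference and the ratio, since omitting K⁺ can move the baseline. This tells you whether the buffer matters, though it won't reveal a mechanism.

If neither buffer shows stimulation, believe the negative only if mouse GLUT9 uptake exceeds background, is linear with time, and comes from a batch in which human GLUT9a responds without K⁺. If stimulation is similar in both, stay with ND96. If it differs, report both and continue in the buffer with the clearer response.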